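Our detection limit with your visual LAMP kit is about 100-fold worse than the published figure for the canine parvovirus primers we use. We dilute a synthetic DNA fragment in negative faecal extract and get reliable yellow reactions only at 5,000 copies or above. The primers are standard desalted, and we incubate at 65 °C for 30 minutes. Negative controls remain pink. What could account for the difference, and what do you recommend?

The likeliest cause is the faecal extract, which can both inhibit amplification and buffer the pH drop needed for the colour change. Published limits often come from clean template, so check the paper's matrix, readout and whether it quotes copies per reaction or per microlitre.

Run 5,000, 500 and 50 copies in triplicate in water, neat extract and tenfold diluted extract. Read at 30, 40 and 45 minutes alongside negative controls. Weak reactions can amplify without turning yellow, so run a few pink ones and a negative control on a gel, opening them well away from the setup area. A ladder only in the spiked tubes means the colour readout is missing product, while a blank gel suggests poor amplification.

If water performs better, dilute the extract or use a stool kit with inhibitor removal. Elute in water and add 1–2 µL per 25 µL reaction. If low inputs simply turn later or show a ladder while pink, try extending the incubation, provided negatives stay pink.

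If water is equally poor, suspect the standard, since dilute DNA sticks to plastic. Quantify the stock fluorometrically, confirm that it matches all primer sites, and make fresh dilutions in low-binding tubes with about 10 ng/µL carrier nucleic acid.

Next, check the primers: 1.6 µM FIP/BIP, 0.2 µM F3/B3 and 0.4 µM loops are usual. Try 62–67 °C and 40 mM guanidine hydrochloride, which often improves sensitivity. Desalted primers generally work, so order HPLC-purified FIP/BIP only if the gap remains. Fluorescent LAMP is the fallback for persistent buffering.

Confirm your final limit in faecal matrix with at least 19 positives from 20 replicates.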